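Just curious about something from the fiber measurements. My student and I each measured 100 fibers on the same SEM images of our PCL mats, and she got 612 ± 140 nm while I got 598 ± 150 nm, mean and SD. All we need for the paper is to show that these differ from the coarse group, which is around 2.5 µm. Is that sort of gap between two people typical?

Yes, that's typical, and it's good agreement. You differ by 14 nm, or about 2%, and differences of 5 to 10% between people measuring by hand aren't unusual. With 100 fibers each, the standard error of the difference is about 20 nm, so simply picking different fibers could account for it. Your SDs match well too. The coarse group is about four times thicker, so there's no need to remeasure anything.

For the paper, I'd do the following:

- Report one person's set, ideally whoever measured the coarse group, or average the two of you for each mat. Don't count them as 200 independent fibers, since you probably measured some of the same ones.
- Give the mean and SD with the numbers of fibers, images and mats, and show the two groups as histograms or dot plots, which will make the separation obvious.
- If you want a p value, run a Welch's t test on the mean diameters of independently spun mats, ideally three or more per group. With only one mat per group, just present the distributions.

You can also put the duplicate effort to use in the methods: "Two observers independently measured 100 fibers each from the same images, and their mean diameters agreed to within 3%."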